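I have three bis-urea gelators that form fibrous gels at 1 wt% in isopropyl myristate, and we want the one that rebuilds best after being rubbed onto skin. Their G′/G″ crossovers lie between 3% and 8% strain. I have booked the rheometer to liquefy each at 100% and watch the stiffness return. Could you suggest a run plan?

Extend the test to about 700%. At 100%, G″ can exceed G′ while much of the network probably survives, so a gel may rebound almost fully yet barely heal after rubbing, which strains it far more.

Record baseline G′₀ at a linear strain. Apply 100% for 3 minutes, return to the linear strain for 30, and repeat in 100% increments to 700%. Calculate each recovery as 100 × recovered G′/G′₀. Confirm on fresh samples at both extremes with identical timings, checking poor recovery with roughened plates. Choose mainly on the severe result.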